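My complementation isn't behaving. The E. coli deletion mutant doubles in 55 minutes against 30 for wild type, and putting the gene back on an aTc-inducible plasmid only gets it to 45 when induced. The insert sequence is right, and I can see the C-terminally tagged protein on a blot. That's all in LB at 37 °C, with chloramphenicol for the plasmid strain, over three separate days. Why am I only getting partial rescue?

My best bet is that the expression level is wrong, with some of the gap coming from growing only the plasmid strain in chloramphenicol. A band shows that the protein is made, but a multicopy tet construct can easily make far more than the cell wants. I'd consider these causes, in order:

1. There is too much protein, or possibly too little. Try 0, 1, 2, 5, 10, 25, 50 and 100 ng/mL aTc. If growth peaks at a low or middle dose, use that, or move to a low-copy vector with the native promoter.
2. The plasmid, chloramphenicol or aTc is costing you growth. Put empty vector into both wild type and mutant, and grow everything in identical medium. If wild type with vector also doubles in nearly 45 minutes, your rescue may be essentially complete.
3. The tag is reducing activity. Test an untagged version, particularly if the C terminus is conserved or involved in assembly.
4. The deletion affects a neighbouring gene. Check for an operon or an overlapping start site. Remove any remaining resistance cassette, or complement with the downstream genes included.
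5. The mutant carries a second mutation. Move the marked deletion into fresh wild type by P1 transduction, or remake it, and compare independent isolates.

The quickest test is one plate with wild type and mutant, each carrying either empty vector or your construct, across the aTc series. That separates the first two causes, and slowing of wild type by your construct beyond the empty vector points directly to harmful overexpression. Pregrow at the same aTc concentrations and dilute from exponential phase, so that you aren't measuring cells still recovering from lacking the protein. With some tet vectors, aTc present from inoculation slows growth even without an insert, so if your empty vector slows, use a lower dose or try inducing later.

If rescue levels off short of the matched control, go on to the tag and the neighbours. The fallback is a single untagged copy with its own promoter at a neutral chromosomal site such as attTn7, which removes dosage, tag and antibiotic effects together.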